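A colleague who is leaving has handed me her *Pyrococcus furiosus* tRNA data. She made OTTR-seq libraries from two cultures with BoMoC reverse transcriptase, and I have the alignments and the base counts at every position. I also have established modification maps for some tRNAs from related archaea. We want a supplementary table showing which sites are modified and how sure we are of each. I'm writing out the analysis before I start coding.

The choice that will shape this table most is the rate cutoff, and it must depend on the reference base. Unmodified G and C often exceed 5% in these libraries, and they make up most of these tRNAs, so a flat 5% would overcall badly. Even a base-specific test passes the noisier sites at high coverage. Agreement between the cultures won't remove them, because systematic errors repeat.

1. I'll separate out precursor reads, then calculate k/n at each mature position, where k is the non-reference count and n is coverage.
2. For each of the four reference bases, I'll take the 75th percentile of its rates as the background t.
3. I'll compute p = BetaCDF(t; k + 1, n − k + 1) for every site and apply Benjamini–Hochberg adjustment.
4. High confidence will mean adjusted p < 0.05 together with **a rate above 10% at G or C, or above 5% at A or U**.
5. The remaining significant sites will be labeled moderate-confidence, since they mix noise with real but weak signals.
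6. Using tRNAs with known maps, I'll learn which shadow signals recur beside strong modifications or in short repeats, and remove them. Being adjacent isn't enough, as m¹I57 and m¹A58 can both be real.

The cutoffs are empirical and have no independently measured error rate. I'll therefore plot log-scale rates for each base, known modifications apart from the rest, and raise a cutoff if much of the background lies above it. Scattered G/C calls barely over the line would make me suspicious. I should also recover the expected strong signals, such as m²₂G26, m¹G37 and m¹I57. For borderline sites, I'll compare the mix of misread bases with that of the known modification in a relative.

Finally, I'll report calls at G6 and G26 simply as modified G, and note that pseudouridine, dihydrouridine and ribose methylations mostly escape detection.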